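A hasty reader would credit ATP synthase with the whole ATP rise in acid-pulsed Zymomonas bacteria, because a mutant lacking its catalytic part shows none. Yet that mutant, for unknown reasons, also makes ATP poorly by other routes.

Similarly, a domain swap meant to stop cleavage of the fly receptor Robo3 fails to stop it, and removes binding to a partner that raises surface levels. Weak signalling could then be wrongly blamed on lost cleavage. Each alteration damages something besides its target, and the target gets the credit.

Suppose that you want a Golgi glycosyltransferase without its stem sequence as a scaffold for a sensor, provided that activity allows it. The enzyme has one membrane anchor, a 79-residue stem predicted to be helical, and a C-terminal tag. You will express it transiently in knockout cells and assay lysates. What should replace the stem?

Any replacement changes spacing along with sequence. Sequence is your target, as the synthase and cleavage were, while spacing is the bystander, like general metabolism and partner binding. A helix spans about 1.5 Å per residue and an extended chain about 3.5 Å, so 79 flexible residues can reach over twice as far. Such a linker can halve activity, probably through misfolding, and you might abandon a workable scaffold.

Matching the residue count therefore does not control for length. Linkers can be too long as well as too short, and one about half as long can keep full activity. Unlike the bacterial defect, this side effect can be tuned, although evidence from one enzyme sets no universal optimum.

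1. Order glycine-serine linkers of about 4, 44 and 80 residues together.
2. Express them beside wild type, and measure cellular product and activity per amount of enzyme.
3. Judge the need for the sequence from the best linker.
4. If none rescues fully, try lengths around the best one.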